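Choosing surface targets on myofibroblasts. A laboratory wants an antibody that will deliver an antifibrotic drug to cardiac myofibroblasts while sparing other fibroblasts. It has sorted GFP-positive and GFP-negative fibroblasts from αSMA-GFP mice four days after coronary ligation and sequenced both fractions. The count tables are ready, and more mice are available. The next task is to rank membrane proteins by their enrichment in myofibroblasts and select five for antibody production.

The ranking depends on what the negative tube contained. Four days after infarction, this reporter can miss about four fifths of cells containing αSMA protein, even though roughly nine tenths of green cells are genuine. Most myofibroblasts then enter the comparator, and an excellent target may appear barely enriched. The green minority may also be unrepresentative. Establish the composition of the fractions before ordering antibodies.

1. Prepare new day 4 hearts and co-stain GFP and intracellular αSMA. Use the original fibroblast gate, excluding immune, endothelial and mural cells.

2. Set thresholds with identically processed injured nontransgenic tissue, fluorescence-minus-one controls and uninjured fibroblasts.

3. Measure sensitivity, s, the fraction of αSMA-positive cells showing GFP, and purity, v, the fraction of GFP-positive cells containing αSMA. Record p, the αSMA-positive fraction of all fibroblasts.

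4. Calculate contamination of the negative gate as c = p(1 − s)/(1 − ps/v). If half the fibroblasts contain αSMA and only a fifth of those are green, nearly half the comparator consists of myofibroblasts. Even a perfectly specific transcript would then appear only about twofold enriched.

5. Keep the existing comparison if s and v exceed 90% and c is below 10%. Otherwise, sort again on the protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors. Exclude green cells from the antibody-negative group. Test RNA quality and use fixation-compatible extraction and library preparation.

6. Confirm αSMA protein and Acta2 RNA in both fractions, especially their depletion in the negative one, and then sequence and rank.

If the drug could be given later, a validated day 10 harvest is an alternative. Both agreement measures can exceed 90% by then, although the biology differs.

Evidence for this timing is limited to one line, and delayed reporter expression is the likely but unconfirmed cause. The cutoffs and fixed-cell procedure are suggestions that need local testing.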